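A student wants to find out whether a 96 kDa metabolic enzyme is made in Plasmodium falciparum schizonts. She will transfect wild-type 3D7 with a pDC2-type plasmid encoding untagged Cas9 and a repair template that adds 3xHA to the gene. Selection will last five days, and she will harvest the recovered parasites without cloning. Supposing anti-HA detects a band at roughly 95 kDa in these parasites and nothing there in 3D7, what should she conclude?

The answer follows from listing what can contribute to each lane.

Begin with the parent. It encodes no HA-tagged protein, so any signal at a given position is antibody background, B.

An edited line has the same background and two other possible sources. One is the tagged target, T. The other is any HA-bearing product of the editing plasmid, C. At equal loading and matched stage, its signal is B + T + C.

Subtract the first lane from the second, and T + C remains. A comparison with the parent thus identifies the target provided that C is zero.

Now ask when C matters. Parasites edited with pDC2-type plasmids can continue to express Cas9 once selection is over. When that Cas9 carries 3xHA, schizont blots show it at about 168 and 95 kDa, and the lower band could readily pass for a 96 kDa enzyme. Such an experiment needs a further lane, containing a line with that Cas9 as its only HA protein, to show C separately.

Then apply this to the student's materials. Her Cas9 is untagged, and her starting parasites are wild type, so they have never received an HA-tagged version. Cas9 may well linger, but neither the whole protein nor any shorter form has an HA epitope. C is zero, the difference between the lanes is T, and a Cas9 control lane would add nothing.

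The ordinary procedure therefore applies. She should confirm integration by PCR, harvest edited and parental schizonts at the same stage, load equal amounts, and probe with anti-HA and a loading control antibody. On seeing the band at roughly 95 kDa in the edited lane alone, she should conclude that the tagged enzyme is expressed in schizonts.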